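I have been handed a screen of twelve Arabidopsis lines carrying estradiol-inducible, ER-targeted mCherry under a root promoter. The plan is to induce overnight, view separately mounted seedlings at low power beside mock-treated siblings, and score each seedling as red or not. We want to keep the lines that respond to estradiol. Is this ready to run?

Leaky expression is the obvious worry, but the mock-treated siblings will reveal it. I also notice that we are inferring production from a lasting label after hours in which it could move. That misleads when the label crosses between the things being scored, as when radioactive metal escapes from injected cells and makes bone look colonised on a PET scan.

ER-mCherry constructs can indeed yield free protein that passes into neighbouring cells, lighting their nuclei and cytoplasm and faking weak promoter activity. It may well happen in these roots. But my unit is the whole seedling, and any mCherry in it, however far it has spread, was made by that seedling. I will run the screen as written and keep lines that turn red only with estradiol.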